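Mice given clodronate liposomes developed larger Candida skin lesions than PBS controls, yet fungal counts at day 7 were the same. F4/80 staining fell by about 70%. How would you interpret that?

The likeliest reading is that macrophages limit tissue damage here, while other cells, chiefly neutrophils, control the fungus. One time point and partial depletion can't establish that, though. I'd consider these explanations, in order:

1. Resolution or repair is impaired. With fewer macrophages, dying neutrophils accumulate and healing slows. Look for more necrosis, Ly6G and cleaved caspase-3, with delayed re-epithelialisation.

2. Fungal burden differed earlier. Counts may have converged by day 7, so plate at days 1 and 3. Report CFU per whole lesion, since equal counts per gram can hide a greater total, and add PAS staining because CFU underestimates hyphae.

3. The remaining macrophages suffice for killing. A 70% fall in staining leaves plenty, so count CD64+ cells and Ly6C-high monocytes by flow.

4. The treatment has other effects. Clodronate liposomes also affect monocytes, dendritic cells and neutrophil function. Include PBS liposomes if your control was plain PBS, and uninfected clodronate mice if you injected locally. Ly6G+ cells can also carry F4/80 and limit damage in virus-infected skin. That may not hold for Candida, but add Ly6G to the flow panel to see which F4/80+ cells you lost.

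Start with H&E, PAS and Ly6G on any existing blocks. More neutrophil debris with similar fungal invasion favours failed resolution, whereas deeper hyphae suggest poorer containment. Before attributing either specifically to macrophages, confirm it with an independent method, such as CSF1R blockade.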